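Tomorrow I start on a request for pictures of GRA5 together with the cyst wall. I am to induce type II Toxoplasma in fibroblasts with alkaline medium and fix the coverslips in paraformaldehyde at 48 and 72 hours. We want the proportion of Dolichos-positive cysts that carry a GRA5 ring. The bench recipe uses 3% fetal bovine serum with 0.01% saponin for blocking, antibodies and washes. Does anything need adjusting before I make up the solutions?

The time to worry about leaving saponin in is when cysts are about a week old or more, because it then starts erasing GRA5 rings. Mine will be only two and three days old. At those ages, continuous 0.01% saponin keeps the ring in nearly every cyst and lets the lectin label the wall. Cutting the exposure to 10 minutes would actually cost me the wall stain that my count depends on. I will block for 30 minutes at room temperature, stain and wash in the same solution, and leave the recipe as it is.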